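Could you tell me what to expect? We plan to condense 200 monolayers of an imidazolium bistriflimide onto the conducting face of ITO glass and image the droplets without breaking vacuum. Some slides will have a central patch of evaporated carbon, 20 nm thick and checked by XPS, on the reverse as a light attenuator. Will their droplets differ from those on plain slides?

Absorbed water is the customary suspect, but your samples stay in vacuum.

A fragile deposit in an experiment with a new liquid does make me pause, since liquid can release it and change what is measured. Intestinal glands can leave their culture dish in magnesium-free buffer, probably because their adhesion depends on magnesium. Likewise, your dose can lift such carbon from ITO, so droplets attributed to carbon really touch oxide.

But the liquid has to reach the layer, and yours lands on the opposite side of the glass. Expect the same droplets on both sets of slides, within ordinary scatter. Dose and image them as planned, and report the results as wetting of ITO.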